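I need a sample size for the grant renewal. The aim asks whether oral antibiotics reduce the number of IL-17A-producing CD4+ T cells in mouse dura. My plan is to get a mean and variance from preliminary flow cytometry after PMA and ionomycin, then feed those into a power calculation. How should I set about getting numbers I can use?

These counts come from cells that survive both digestion and stimulation. Dural immune cells show substantially better viability when stimulated in whole tissue and then digested than when stimulated in suspension, so I must choose the preparation before estimating variance.

I'll try both orders on a few matched duras on one day, with identical reagents, counting beads and unstimulated controls, pooling cells from the medium with the digest. Percentages alone can flatter. If whole tissue gives more live CD4+ cells with undiminished IL-17A signal, I'll collect my preliminary data that way. Otherwise I'll digest first.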